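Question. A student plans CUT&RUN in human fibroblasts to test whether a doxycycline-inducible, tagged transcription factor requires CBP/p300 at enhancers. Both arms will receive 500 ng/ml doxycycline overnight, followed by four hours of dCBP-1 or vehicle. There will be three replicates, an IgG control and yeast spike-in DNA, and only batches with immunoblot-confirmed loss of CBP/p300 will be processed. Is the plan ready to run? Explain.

Model answer. The obvious worry is that the degrader might fail in fibroblasts, but depletion is confirmed for every batch.

The weakness is that a broadly acting drug is judged through something the drugged cells have to provide. If it changes that provision, the readout moves independently of the process under study. In malaria screens, similarly, an active compound can look inactive at doses toxic to liver cells, possibly because sick hosts stop clearing damaged parasites.

Here the cells provide the tagged factor, and signal depends on both its quantity and its binding per molecule. Even short CBP/p300 degradation can raise inducible transgene expression in a thymic epithelial line. Whether fibroblasts do likewise needs checking. If so, the treated arm would read high, and a real requirement could be dismissed.

The plan is therefore not ready. Equal doxycycline does not guarantee equal protein, and neither IgG nor yeast DNA corrects the difference. The student should first measure nuclear tagged factor by quantitative immunoblot, using the planned timing. If the arms agree, the common dose stands. Otherwise, doxycycline should be titrated in the degrader arm until its protein matches vehicle, and that match reconfirmed in each batch used for CUT&RUN.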